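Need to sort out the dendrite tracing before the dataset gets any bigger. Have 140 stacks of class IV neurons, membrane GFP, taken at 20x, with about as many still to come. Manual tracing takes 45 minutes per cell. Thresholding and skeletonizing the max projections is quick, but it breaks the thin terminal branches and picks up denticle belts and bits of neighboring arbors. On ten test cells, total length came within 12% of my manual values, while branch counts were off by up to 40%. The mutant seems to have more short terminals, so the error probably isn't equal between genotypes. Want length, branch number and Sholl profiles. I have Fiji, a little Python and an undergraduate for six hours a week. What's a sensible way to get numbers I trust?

Use a trained segmentation followed by blinded manual correction. Your current error could distort the phenotype, since short terminals are what thresholding loses.

- Project only the slices containing the arbor to exclude most denticle signal, then mask neighboring cells by hand.
- Train Labkit in Fiji, or ilastik, on about ten images from both genotypes, labeling dendrite, denticle and background. Concentrate on faint tips.
- Convert the masks to tracings in SNT, and have your undergraduate fix gaps, false branches and crossings under coded filenames.
- Save SWC files and batch-measure length, tip counts and Sholl profiles at 10 µm steps. Use one minimal pruning cutoff throughout.

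Validate against five manually traced cells per genotype that weren't used for training, reusing your existing tracings where possible. Aim for counts within 5 to 10%, with similar signed error in both genotypes, then freeze the settings.

If correction takes 10 to 15 minutes per cell, 280 cells need 8 to 12 student weeks, versus 35 manually. If it is slower or still biased, count tips by hand in the same quadrant of every cell, or fully trace a random 15 to 20 cells per genotype from separate larvae.

Before imaging more, check that the finest terminals are visible in the raw stacks, because software can't recover unresolved branches.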